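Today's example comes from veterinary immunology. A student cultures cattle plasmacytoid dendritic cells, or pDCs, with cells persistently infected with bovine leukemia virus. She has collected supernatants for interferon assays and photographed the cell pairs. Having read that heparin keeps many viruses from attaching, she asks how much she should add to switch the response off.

Begin by asking where the virus sits. Blocking free particles tells you little about particles embedded in a cell-surface matrix. With the related virus HTLV-1, heparin can actually increase pDC contacts and interferon, apparently by acting as a bridge, without detectably altering transmission. That evidence is slim, and we cannot assume it holds in cattle. So she should stain for surface virus, titrate heparin within each animal's cultures, and measure contacts, interferon and transmission separately, prepared for either direction. A soluble TLR7 agonist, with and without heparin, checks for altered responsiveness.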